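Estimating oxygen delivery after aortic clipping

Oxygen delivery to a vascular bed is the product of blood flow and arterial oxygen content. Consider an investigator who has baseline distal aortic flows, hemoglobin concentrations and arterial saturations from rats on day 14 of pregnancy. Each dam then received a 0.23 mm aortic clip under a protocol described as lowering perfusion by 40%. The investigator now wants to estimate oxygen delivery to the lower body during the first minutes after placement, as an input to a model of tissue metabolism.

The estimate depends chiefly on how much flow the clip passes. Multiplying baseline by 0.60 is tempting, but this gap is almost occlusive at first, and the appropriate factor is nearer 0.15. The shortcut would overstate delivery about fourfold. Figures for perfusion pressure, or for tissue flow days later, cannot replace a calibration matching the vessel, quantity and time.

Because the evidence behind 0.15 is limited, measure the factor in comparable dams. Position a transit-time probe beyond the clip site, between the renal arteries and the iliac bifurcation. With anesthesia stable, record for ten minutes unclipped and five minutes clipped. Divide clipped by unclipped flow to obtain each animal's remaining fraction, f. The percentage reduction is 100 × (1 − f), and estimated delivery is baseline flow × f × arterial oxygen content.

The existing animals should be described as severely restricted. Modeling an acute loss of 35–40% requires a new group. Begin near 0.43 mm, treat that width as provisional, and adjust it in small increments until the probe confirms the target.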